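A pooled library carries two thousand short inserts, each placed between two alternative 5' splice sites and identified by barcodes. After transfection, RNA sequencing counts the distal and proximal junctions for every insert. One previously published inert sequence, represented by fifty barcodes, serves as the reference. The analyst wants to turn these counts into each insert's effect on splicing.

Write distal / (distal + proximal) as b + e, the baseline plus the insert's effect. Subtracting the reference gives e(candidate) − e(reference), so zero means only equal activity. A reference cleared of exonic motifs may still contain an intronic element, which usually suppresses proximal splicing. Then e(reference) is positive and every score falls by that amount, however many barcodes are averaged. Shrinking this term requires screening references for conserved intronic motifs too. Because unrecognized elements escape screening, estimate b from six to nine unrelated, screened, length-matched inserts, and judge effects against their spread.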